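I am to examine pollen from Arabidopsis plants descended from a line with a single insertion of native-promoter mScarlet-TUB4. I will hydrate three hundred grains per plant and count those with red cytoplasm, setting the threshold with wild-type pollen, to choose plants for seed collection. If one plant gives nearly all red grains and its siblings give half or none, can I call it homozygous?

Autofluorescence could inflate the count, but the wild-type threshold covers that. I also notice that I am using a tagged subunit where it may not reveal its polymer. Tubulin fusions can stay diffuse in grains, perhaps because free label swamps assembled label. Laboratories differ on this, so studying arrays would mean checking against antibody staining and probably switching to a LAT52-driven MAP4 microtubule-binding domain.

But that failure matters only when the answer depends on seeing filaments. I am counting which grains inherited a gene, and diffuse red counts just as well. Nearly all red indicates a homozygote, so I will score the tubulin marker as planned and collect the seed.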